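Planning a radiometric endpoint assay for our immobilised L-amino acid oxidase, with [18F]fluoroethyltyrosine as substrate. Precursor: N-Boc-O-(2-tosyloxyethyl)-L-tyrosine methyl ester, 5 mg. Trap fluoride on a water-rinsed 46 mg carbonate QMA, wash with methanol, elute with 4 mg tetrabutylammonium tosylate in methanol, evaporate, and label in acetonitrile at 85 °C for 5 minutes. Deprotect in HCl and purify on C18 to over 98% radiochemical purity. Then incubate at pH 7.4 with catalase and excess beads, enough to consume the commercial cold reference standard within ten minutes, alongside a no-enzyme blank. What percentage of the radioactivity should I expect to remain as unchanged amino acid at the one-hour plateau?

If everything labelled is the L-amino acid, almost nothing should remain. The beads clear the cold standard in ten minutes, and tracer concentrations should be consumed at least as fast in fractional terms, so an hour is ample. Catalase removes peroxide, which changes the balance of keto acid and decarboxylated product without restoring substrate. Decay cancels in corrected fractions, and radiochemical impurities account for under 2%. But the standard only tells me about its own stereochemistry. My C18 column cannot separate L from D, and the oxidase will leave D untouched.

Could I be making D? The HCl step is an unlikely source, since brief acid hydrolysis normally preserves the centre. Labelling is more suspect. My precursor is a Boc-protected methyl ester, with an alpha proton far more accessible to base than in the hindered N-trityl tert-butyl ester. The carbamate NH offers some protection, but I would not rely on it against poorly solvated base in acetonitrile at 85 °C, even for five minutes.

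Tetrabutylammonium tosylate is neutral, which makes the recipe look free of base. Yet it elutes by ion exchange, and the cartridge holds roughly ten microequivalents of carbonate that water and methanol rinses will not remove. I am passing through about 10 µmol of tosylate, which should displace basic anions along with the fluoride. After evaporation I could have micromoles of tetrabutylammonium carbonate, bicarbonate or methoxide beside just 10 µmol of precursor. Racemisation need not consume that base, so even partial elution could be enough.

My forecast is that about 45% of the radioactivity will remain as amino acid, approaching the 50% ceiling for a racemate. I think substantial racemisation is more likely than not, though its extent is uncertain and a partial loss would give a lower plateau. Before using the tracer to judge the beads, I'll run one batch on chiral radio-HPLC, expecting its D fraction to match the residue.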